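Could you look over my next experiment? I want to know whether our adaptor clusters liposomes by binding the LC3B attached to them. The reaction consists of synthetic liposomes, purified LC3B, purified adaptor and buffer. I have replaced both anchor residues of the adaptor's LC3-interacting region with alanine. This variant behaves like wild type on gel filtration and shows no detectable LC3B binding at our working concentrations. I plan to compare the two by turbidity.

Your variant is suitable as it stands. In cells, an alanine pair that abolishes LC3B binding can leave other ATG8 interactions and function intact, which calls for a core-plus-flank deletion and a six-paralog binding comparison. Your tubes contain only LC3B, however, and you have measured the loss of that very interaction.

Add equal concentrations of each adaptor to the same liposome batch and follow turbidity over time. Include liposomes without LC3B and a reaction without adaptor. If clustering requires both LC3B and the intact motif, that supports your proposed mechanism.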